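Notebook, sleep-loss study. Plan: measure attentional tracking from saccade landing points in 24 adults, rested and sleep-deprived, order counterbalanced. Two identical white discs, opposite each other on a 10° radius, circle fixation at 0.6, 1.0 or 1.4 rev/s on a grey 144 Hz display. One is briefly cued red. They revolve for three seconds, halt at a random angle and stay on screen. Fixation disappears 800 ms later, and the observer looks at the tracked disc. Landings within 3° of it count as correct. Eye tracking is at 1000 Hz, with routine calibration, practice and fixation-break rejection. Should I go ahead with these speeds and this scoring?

My first question is whether the display will deliver the motion I intend. At 1.4 rev/s each disc covers about 88° per second, or 0.6° per frame, while its partner stays 20° away, so there is no ambiguity about which disc went where. A disc passes any given point 2.8 times a second, comfortably slower than the rate at which attention stops separating successive objects. The slowest speed may be near ceiling when people are rested, but it gives me a useful anchor for lapses, and the fastest should be demanding without being impossible.

Next I should consider what happens during the 800 ms wait. A remembered position could drift, and an observer extrapolating the motion could overshoot along the circle. But both discs are stationary and still visible, so the saccade is aimed at a real object. The pause is too brief for high-contrast discs to fade, and any motion aftereffect should shift their apparent positions by much less than 3°. A sleepy observer might occasionally forget which disc was the target, but holding that selection is reasonably part of the attention I want to measure.

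Could tiredness spoil the eye movement itself and masquerade as poor tracking? Saccades get slower and somewhat less accurate after sleep loss, but I am scoring where they land. A normal undershoot at this eccentricity is around 1°, which leaves room for extra scatter and modest calibration drift. Choosing the wrong disc produces a 20° error, so the two outcomes remain well apart. Drooping lids and fixation breaks will probably cost me more trials in the deprived session, though mostly the sleepiest ones, which would tend to understate an impairment.

Finally, people will improve with repetition, but practice absorbs the steepest learning and counterbalancing spreads the remainder across conditions. I am fairly confident that none of these effects is large enough to distort the comparison. I will go ahead with the three speeds and the 3° criterion as written.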